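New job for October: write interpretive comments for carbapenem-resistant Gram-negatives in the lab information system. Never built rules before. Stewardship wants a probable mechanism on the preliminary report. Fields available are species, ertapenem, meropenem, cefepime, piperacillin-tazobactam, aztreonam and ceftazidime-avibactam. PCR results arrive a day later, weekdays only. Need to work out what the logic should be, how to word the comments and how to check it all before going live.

I'd build a few cautious rules, split first by species and then by ceftazidime-avibactam. For carbapenem-resistant Enterobacterales, let the first match win:

- If ceftazidime-avibactam is resistant, report "Possible metallo-beta-lactamase". Use "Probable" if aztreonam is susceptible, though aztreonam resistance never excludes one.
- If Enterobacter, Klebsiella aerogenes or Citrobacter freundii is ertapenem resistant but meropenem and cefepime susceptible, report "Probable AmpC with reduced permeability; carbapenemase not excluded".
- If meropenem and piperacillin-tazobactam are resistant and ceftazidime-avibactam is susceptible, report "Possible KPC or OXA-48-like carbapenemase; metallo-beta-lactamase less likely, not excluded".
- Otherwise, including when results are missing, report "Mechanism uncertain; carbapenemase not excluded".

For Pseudomonas aeruginosa, use "Commonly porin loss or efflux; carbapenemase not excluded", flagging possible metallo-beta-lactamase when ceftazidime-avibactam is resistant. Acinetobacter baumannii gets "Probable OXA carbapenemase", and Stenotrophomonas gets "Intrinsic carbapenem resistance".

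Some metallo-beta-lactamase producers test ceftazidime-avibactam susceptible, although avibactam doesn't inhibit their enzyme. Send susceptible Enterobacterales and P. aeruginosa for PCR too, adding "Metallo-beta-lactamase testing advised before starting ceftazidime-avibactam". A lateral flow test including NDM, VIM and IMP can cover weekends and urgent cases.

Where PCR will follow, append "Predicted from susceptibility results; PCR expected next working day", and make the result replace the prediction. A detected metallo-beta-lactamase should flag ceftazidime-avibactam susceptibility as unreliable and alert the treating team.

Try the logic in a spreadsheet against 100 or so past isolates with PCR results, looking hardest at missed metallo-beta-lactamases and OXA-48-like producers, which can mimic AmpC. Downgrade unreliable rules to the uncertain comment. Then run dummy patients through every branch in the test system, including amended results, and check what clinicians actually see. Get stewardship's sign-off and audit after three months.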